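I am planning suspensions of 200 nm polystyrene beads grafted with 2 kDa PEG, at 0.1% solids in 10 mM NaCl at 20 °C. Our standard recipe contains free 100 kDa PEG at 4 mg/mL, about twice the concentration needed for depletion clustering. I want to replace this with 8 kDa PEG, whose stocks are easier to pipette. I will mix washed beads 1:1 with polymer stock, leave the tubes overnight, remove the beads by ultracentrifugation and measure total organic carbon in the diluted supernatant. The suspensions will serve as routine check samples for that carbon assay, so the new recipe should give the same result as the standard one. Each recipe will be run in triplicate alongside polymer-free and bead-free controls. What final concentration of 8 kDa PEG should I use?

The number these tubes have to reproduce is the carbon left in the supernatant, which depends on the mass of dissolved PEG. Both polymers have the same repeat unit and are about 54.5% carbon, with end groups making only about a 0.2% relative difference at 8 kDa. The standard recipe should therefore give about 2.18 mg of carbon per mL before dilution. Shorter chains would need a different concentration to give the same depletion attraction, but adjusting for that would simply move my carbon result.

The clustering could still matter indirectly. The standard recipe presumably sends beads down as clumps, whereas 8 kDa PEG at the same mass concentration may leave them single. They hold about 0.9 mg of carbon per mL, so poor pelleting would show. However, even single 200 nm polystyrene beads should sediment at roughly a thousand svedbergs in this dilute salt, which is easy work for an ultracentrifuge. My polymer-free control already tests removal of unclustered beads, along with any carbon they shed.

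Could the spin remove more of the long polymer than the short? Even 100 kDa PEG should sediment around a thousand times more slowly than the beads, so a run sized to pellet them should barely move it. The bead-free controls would reveal an appreciable loss.

Adsorption also looks too small to matter. At 0.1% solids I have about 0.03 square metres of surface per mL. Even a generous milligram per square metre would take less than 1% of the free PEG, and the grafted layer should keep it well below that. The beads occupy only a thousandth of the volume, so polymer trapped in or excluded from the pellet is negligible too. Both chain lengths should oxidise alike in the analyser, since they are soluble and chemically the same.

I am confident that matching by mass is right. I will use 8 kDa PEG at a final 4 mg/mL, mixing an 8 mg/mL stock 1:1 with beads at 0.2% solids, both in 10 mM NaCl, and run the triplicates as planned.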